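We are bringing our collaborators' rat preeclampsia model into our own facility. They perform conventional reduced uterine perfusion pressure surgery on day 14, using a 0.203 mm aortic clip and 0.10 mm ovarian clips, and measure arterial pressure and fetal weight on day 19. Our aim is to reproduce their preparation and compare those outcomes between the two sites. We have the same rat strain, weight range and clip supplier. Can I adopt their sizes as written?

Keep the 0.203 mm aortic gap, and copy the ovarian clips as well. Matching the operation is what makes your comparison meaningful.

That gap causes trouble when someone chooses it to deliver a moderate, specified fall in aortic flow. It is nearly occlusive at placement, so an investigator who wanted an acute 35–40% reduction would start around 0.43 mm and adjust against a flow probe. Your target is the conventional preparation itself, and the tight clip is part of it. You have no reason to resize, and a wider clip might not produce the same hypertension.

Check the gaps against the appropriate spacers, operate on day 14, and position the clips where your collaborators do. Include sham-operated dams and follow the same day 19 measurement procedure. Examine hindlimb function during recovery, since paraplegia is an occasional complication, and count live and resorbed fetuses, since more than half of a litter may be lost. In your methods, state the clip dimensions and describe the aortic restriction as severe.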